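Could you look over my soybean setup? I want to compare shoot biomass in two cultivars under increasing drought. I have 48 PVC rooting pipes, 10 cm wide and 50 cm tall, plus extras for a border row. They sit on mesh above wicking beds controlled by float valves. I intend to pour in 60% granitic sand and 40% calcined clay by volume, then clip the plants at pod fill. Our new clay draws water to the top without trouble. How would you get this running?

Make two changes before you fill anything.

Most importantly, put polyethylene tubing inside all the rooting pipes, although you only want shoots. Bare pipe can leave soybean stunted with shallow roots, so even your wettest treatment could be a poor baseline. Include the border row so it shades properly. The evidence is limited to one system and the mechanism is unsettled. You can check it locally by comparing shoot mass and root depth in replicated pipes with and without tubing.

Next, grow a batch to maturity in the new clay. Some clay carries water perfectly well while plants develop necrotic spots and die early. If that happens, switch products.

Then proceed as follows.

1. Pack the lined pipes, leaving the tubing open below so the mix rests on the mesh.
2. Set the water 2 cm below the mesh, saturate from above, and drain until readings settle, about four days.
3. Sow, cap until emergence, and add 1 cm of gravel.
4. After establishment, lower the drought tables by 10, 20 and 30 cm. Expect shoot losses from about a fifth to about half.
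5. At harvest, examine rooting depth in several controls.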